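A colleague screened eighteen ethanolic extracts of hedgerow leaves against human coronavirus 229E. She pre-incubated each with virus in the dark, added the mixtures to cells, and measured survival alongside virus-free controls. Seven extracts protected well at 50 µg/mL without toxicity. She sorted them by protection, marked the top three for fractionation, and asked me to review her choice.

First subtract the protection that pheophorbide A would give alone. This chlorophyll breakdown product is common in leaf extracts and can inhibit enveloped viruses at tens of ng/mL, even with dark incubation. At her dose, just 0.1% by mass supplies 50 ng/mL, so her ranking may simply follow a trace pigment. Rejecting every extract containing it would lose good candidates too.

She should quantify it by HPLC at 650 nm against an authentic standard, then titrate the pure compound in three independent runs with her own virus, cells and lighting. Fractional protection is fitted as P(c) = c^h / (EC50^h + c^h), where h is the slope. For each extract, c is dose times pigment mass fraction, and excess is measured protection minus P(c). Predictions near 100% call for further dilution.

I would advance extracts with over 80% protection and an excess beyond the combined uncertainty of measurement and prediction, largest excess first. That does not guarantee a new antiviral. Findings differ between laboratories, so her curve must establish whether the pigment matters here.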